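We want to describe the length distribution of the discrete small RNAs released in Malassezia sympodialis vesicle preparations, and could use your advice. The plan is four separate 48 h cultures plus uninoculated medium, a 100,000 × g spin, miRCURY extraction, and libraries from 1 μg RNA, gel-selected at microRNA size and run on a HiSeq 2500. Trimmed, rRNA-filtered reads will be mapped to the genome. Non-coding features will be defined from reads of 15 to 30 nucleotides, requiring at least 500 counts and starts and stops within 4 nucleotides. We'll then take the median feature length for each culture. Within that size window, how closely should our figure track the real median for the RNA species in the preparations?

Sequencing measures length well at this scale. Each read runs through the whole insert into the adapter, so trimming recovers the length essentially to the nucleotide. Your count threshold and end criterion then favour reproducible species over scattered breakdown products, which suits a question about discrete RNAs.

The main thing to weigh is uneven recovery. Adapter ligation can favour some sequences over others by tenfold or more, which would matter greatly if you were comparing abundances. You are taking a median across features, however, so each species counts once whether it has 500 reads or 50,000. Bias changes the result only by moving species across the threshold, and it would have to do so consistently by length to shift the median much. Ligation preferences depend mostly on sequence and structure.

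Gel selection does act on length, but you are restricting the claim to the small RNA window. Cut the band to span inserts of 15 to 30 nucleotides, since a tight slice around 22 would narrow the window you can describe. Some thinning at the edges has a limited effect on a median, and the four cultures will show how stable it is.

Within the window you recover, your figure should track the real median of the reasonably abundant, discrete species closely. As a rough estimate, expect it to be within one or two nucleotides, with similar agreement among cultures.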